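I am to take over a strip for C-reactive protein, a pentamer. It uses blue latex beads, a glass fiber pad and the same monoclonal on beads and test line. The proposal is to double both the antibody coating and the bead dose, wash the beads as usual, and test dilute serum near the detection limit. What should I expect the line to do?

The familiar worry is the hook effect from excess antigen, but these samples contain barely any.

I am more concerned that one binder increases while the sites it shares with another stay fixed, which tends to squeeze out the disadvantaged one. A mutant of the autophagy protein LC3 can reach membranes in cells lacking the lipid-linked form yet fail to in normal cells, possibly because that form outcompetes it. My disadvantaged binder is the test line, which sees each pentamer briefly, after the beads have had their pick. It could fade, and I would miss low positives.

So I cannot promise improvement. In same-antibody gold strips, raising either coating or dose can weaken the line even after washing, though other labs find that more conjugate helps. For latex I need to check. Gold's range, 0.5–2 times the minimum stabilizing loading and optical density 0.5–8, will not transfer directly. I will cross half, current and double coating with bead doses from a quarter to four times ours, at fixed volume, and choose using duplicate weak positives and blanks.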